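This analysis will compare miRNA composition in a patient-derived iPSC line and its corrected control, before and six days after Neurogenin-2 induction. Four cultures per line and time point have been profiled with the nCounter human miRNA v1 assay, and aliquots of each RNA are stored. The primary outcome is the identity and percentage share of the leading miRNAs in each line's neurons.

We will measure miR-124 by qPCR whatever its count. Limited evidence indicates that v1 can miss it even when it dominates induced neurons, inflating all other shares, and validating top hits would not reveal that.

Alongside it we will assay at least two anchor miRNAs quantified well by both platforms. If miR-124 is abundant but undetected, each sample's estimate will be anchor counts × 2^(anchor Cq − miR-124 Cq), averaged over anchors. We will substitute this approximate value, identify it as qPCR-derived, recalculate all shares and check the ranking with each anchor separately.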